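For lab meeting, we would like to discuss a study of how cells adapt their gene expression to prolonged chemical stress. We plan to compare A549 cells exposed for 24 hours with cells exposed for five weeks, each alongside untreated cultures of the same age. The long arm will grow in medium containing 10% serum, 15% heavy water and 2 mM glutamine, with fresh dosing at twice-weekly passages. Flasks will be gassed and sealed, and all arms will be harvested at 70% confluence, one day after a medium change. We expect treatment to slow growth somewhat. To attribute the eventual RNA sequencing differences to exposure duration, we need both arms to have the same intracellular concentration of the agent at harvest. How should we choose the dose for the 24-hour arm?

The natural choice is 15% heavy water in both arms, provided that a day is enough for equilibration and that five weeks brings no further accumulation.

Slow entry is not a credible obstacle. Heavy water crosses cell membranes by diffusion and through aquaporins, equilibrating in a monolayer within seconds to minutes. Cells cannot appreciably concentrate it or selectively pump it out, so adaptation will not alter its intracellular fraction. Slower growth is equally irrelevant to that fraction, because water exchange vastly outpaces division, and metabolic water is negligible beside the volume of medium.

The medium itself could lose deuterium by exchange with humid incubator air, but these flasks are sealed. Both arms are also harvested one day after a medium change and at the same confluence, leaving little room for unequal drift. Serum dilutes both preparations equally when the recipe is the same.

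What will differ is deuterium incorporated into nonexchangeable positions in proteins, lipids and DNA, which builds up through synthesis and turnover. The five-week cells will carry more, and that may contribute to their expression changes. However, this is a consequence of exposure duration rather than a difference in the concentration of heavy water. Raising the short-arm dose to compensate would create the very mismatch the design aims to avoid.

The 24-hour arm should receive the same 15% heavy water medium, applied at the final medium change. Intracellular concentrations can be expected, with high confidence, to be effectively identical at harvest, with no dose adjustment or uptake measurement needed.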